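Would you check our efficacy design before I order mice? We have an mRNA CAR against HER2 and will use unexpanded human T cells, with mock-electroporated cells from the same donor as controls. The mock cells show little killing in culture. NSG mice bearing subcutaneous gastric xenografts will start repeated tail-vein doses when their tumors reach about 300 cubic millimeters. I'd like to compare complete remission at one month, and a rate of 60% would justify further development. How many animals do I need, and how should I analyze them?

Your remission endpoint is reasonable. It becomes uninformative when unexpanded human T cells are injected directly into the tiny remnant left by near-total resection, where cells without a CAR can clear most tumors. You are treating intact, bulky tumors through the bloodstream, so there is no reason to import that high control rate. Use a conventional comparison of proportions.

1. Define remission in advance, for example as no palpable or measurable tumor on day 30 and at the preceding examination. Count animals removed for progression or treatment toxicity as failures.

2. Calculate the group size. For 80% power at two-sided 5% significance, each arm needs approximately 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice, where p₁ and p₂ are the remission rates. Your 60% target and an assumed 10% for mock cells give 11. This approximation is optimistic for small groups, so calculate exact power before ordering and expect to add several per arm.

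3. Enroll mice within a narrow volume range and randomize them, balancing tumor size and cage. If you use several donors, represent each equally in all cell-treated groups.

4. Keep same-donor mock cells as the primary comparator. Add saline to show untreated growth and an irrelevant CAR to establish that any benefit depends on recognizing HER2. Match cell numbers and schedules.

5. Confirm CAR expression in each batch and check how quickly it fades, since that determines a sensible interval between doses.

6. Have someone blind to treatment measure tumors two or three times weekly. Record weight and signs of graft-versus-host disease, and apply the same humane endpoints throughout.

7. Compare day-30 remission with Fisher's exact test, or its stratified counterpart for several donors. Report both proportions and their difference with a confidence interval, using growth curves as supporting evidence.

A clear remission advantage over both cell controls would support the conclusion that your CAR works in this model.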